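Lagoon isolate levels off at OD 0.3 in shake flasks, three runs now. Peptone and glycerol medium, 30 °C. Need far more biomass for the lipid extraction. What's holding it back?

My first suspect is the salts, if the medium really is just peptone and glycerol. Lagoon bacteria often need sodium, magnesium and calcium at levels that peptone won't supply. Make it up in artificial seawater at the lagoon's salinity, or about 25 g/L sea salts if you don't know it.

If the salts are already right, I'd consider these, in order:

- The culture may be turning acidic on the glycerol. Check the spent medium today, and if it is below about pH 6, add 50 mM MOPS or HEPES at pH 7.5 and cut the glycerol to 2 to 5 g/L.
- A nutrient may be running out. Add 1 to 2 g/L yeast extract for vitamins, plus about 10 mg/L ferric citrate and 0.5 mM phosphate.
- The isolate may not use glycerol and may stop when the peptone is spent. Raise the peptone to 10 g/L, or try 3 g/L pyruvate or glucose.
- Oxygen may be short if the flasks are more than a fifth full. Use baffled flasks at about 200 rpm.

The quickest way to separate these is one run with 25 mL in 250 mL flasks. Include your current medium, each change alone, all the changes together, and Marine Broth 2216. Put a second Marine Broth flask at 22 to 25 °C in case 30 °C is too warm. If the isolate could be a Halomonas, also try your medium at 8% total NaCl, since the level that suits it in Marine Broth may be too low in another base. Follow OD and pH for three days, then scale up whichever gives the most cells.

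If nothing helps, use volume. At OD 0.3 you can expect very roughly 0.1 g of dry cells per litre, so several litres will cover many lipid analyses. Scraping lawns from Marine Agar is another option for strains that dislike liquid culture.

Once you have conditions that work, keep the medium, temperature and harvest phase the same for every batch, because all three change the lipid profile. You can then store pellets at minus 80 °C and pool them.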